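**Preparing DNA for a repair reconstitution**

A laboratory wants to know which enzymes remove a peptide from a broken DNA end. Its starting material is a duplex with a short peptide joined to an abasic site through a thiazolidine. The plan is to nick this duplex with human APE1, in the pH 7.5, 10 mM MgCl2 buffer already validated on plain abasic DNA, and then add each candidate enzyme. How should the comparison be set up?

The comparison needs a nicked substrate, and that buffer will supply almost none, even with micromolar APE1. Perform the first step under nucleotide incision conditions, with 0.1 mM MgCl2 at pH 6.8. Lowering magnesium matters most. About 20 nM enzyme saturates this slow reaction, so improve the yield by incubating longer, allowing an hour or more at 30°C. Before adding any candidate, use 3′-labelled DNA to confirm that the downstream fragment migrates behind the plain abasic product. Otherwise, you could credit a candidate with removing a peptide that was already gone.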